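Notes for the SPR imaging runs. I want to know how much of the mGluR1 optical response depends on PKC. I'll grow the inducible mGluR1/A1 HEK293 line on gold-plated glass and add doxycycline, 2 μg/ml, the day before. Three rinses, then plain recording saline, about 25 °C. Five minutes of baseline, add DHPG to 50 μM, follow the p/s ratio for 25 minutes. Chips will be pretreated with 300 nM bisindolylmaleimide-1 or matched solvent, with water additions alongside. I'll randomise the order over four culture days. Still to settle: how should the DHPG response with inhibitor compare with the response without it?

I expect DHPG to activate mGluR1, Gq and phospholipase C, engaging PKC and redistributing cell mass near the gold. If I got a misleading answer with clean controls, where would it have arisen?

I could suspect a signalling rebound after doxycycline washout. But 2 μg/ml is an ordinary induction dose, and the receptor will persist through the recording. A rebound alone would appear on the water chips. One that only amplified DHPG would escape that control, but both arms get the same washout, and I see no reason for it to be large enough to create an inhibitor effect.

I also note that bisindolylmaleimide-1 blocks catalysis without preventing PKC from reaching the membrane. That would hide PKC's contribution if the signal were mostly the enzyme's own mass, but this is tiny beside the cytoskeletal and adhesion changes it drives. At 300 nM, inhibition should be substantial, though perhaps incomplete.

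So I expect a clearly smaller DHPG response with inhibitor than with solvent, with water traces near baseline. I'd report the fractional reduction after subtracting the matching water traces as the inhibitor-sensitive share. Any remainder could reflect calcium signalling or residual PKC activity.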